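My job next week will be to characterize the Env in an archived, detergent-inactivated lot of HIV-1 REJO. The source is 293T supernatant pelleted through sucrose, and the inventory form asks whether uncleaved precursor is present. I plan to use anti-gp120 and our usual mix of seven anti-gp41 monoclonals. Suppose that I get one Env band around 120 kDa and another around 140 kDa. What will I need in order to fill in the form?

Precursor contains gp41, so my instinct is to let the mix decide. But I already know what 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556 do at 1 µg/ml each on REJO from 293T cells. They give strong free gp41 and no signal at either position in the doublet. Meanwhile 2F5, directed at the membrane-proximal external region of gp41, picks up the higher band faintly. If I used only the mix, I could write "absent" for a sample that probably contains precursor. A dark gp41 band would not protect me, since it says only that some cleavage occurred.

The essential addition is thus a parallel membrane in 2F5 at 2 µg/ml. I will look for free gp41 and a weak band at 140 kDa, with nothing at 120 kDa. I must not dismiss that band for being weak, because weak is what I should expect.

I also need two control lanes on all three membranes. Env-free particles will tell me whether the faint signal depends on Env. Known gp160 will tell me what each reagent can see, provided that I dilute it to give the same anti-gp120 intensity as my higher band.

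If 2F5 stains that standard and my band similarly and specifically, I have support for precursor. If the mix sees the matched standard but still misses my band, I have real evidence against precursor and must report it.

Could I enter a percentage as well? These blots would not justify one. The higher band might be largely a differently glycosylated gp120 with a trace of gp160, so the proportion of signal in the lower band need not be the proportion cleaved.

I will book reagents for three membranes. Unless the controls point the other way, my entry will read, "Cleaved Env is present, and the 140 kDa band probably contains uncleaved gp160."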